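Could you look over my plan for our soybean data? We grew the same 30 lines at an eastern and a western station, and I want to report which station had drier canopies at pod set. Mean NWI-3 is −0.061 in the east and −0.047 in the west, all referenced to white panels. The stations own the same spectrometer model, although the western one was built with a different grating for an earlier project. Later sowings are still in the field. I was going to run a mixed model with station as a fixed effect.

Get the two spectrometers into one field first. Your station term currently includes any effect of the grating, which can shift a 970 nm index even after panel referencing. A mere 2% discrepancy in R970/R880 is worth about 0.01, most of your difference. There is little evidence on typical offsets, so yours has to be measured.

1. Note both units' optics and processing.
2. Read the same late-sown plots at the same instant, from wettest to driest across your data's range. Keep the panel, height, viewing area, and smoothing identical.
3. Plot eastern minus western readings against each pair's average. If the difference is steady, add its mean to your western data. Otherwise, convert with a Deming slope and intercept.
4. Confirm on other plots, preferably another day, that the corrected units agree on average.
5. Run your model, accepting a station effect only beyond the combined calibration and sampling uncertainty.

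If you cannot pair them, report station and instrument as confounded, and compare stress using leaf water potential.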